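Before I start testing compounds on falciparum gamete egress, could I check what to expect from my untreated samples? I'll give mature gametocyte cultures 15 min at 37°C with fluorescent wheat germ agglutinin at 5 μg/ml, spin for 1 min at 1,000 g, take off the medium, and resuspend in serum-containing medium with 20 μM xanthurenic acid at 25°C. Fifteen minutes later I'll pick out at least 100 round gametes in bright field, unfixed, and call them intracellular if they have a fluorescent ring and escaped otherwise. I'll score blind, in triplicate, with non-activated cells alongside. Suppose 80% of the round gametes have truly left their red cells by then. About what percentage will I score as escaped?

Let's follow one gametocyte through. For fifteen minutes it sits at 37°C while lectin binds the outside of its red cell. Wheat germ agglutinin can cross-link glycophorin and stiffen that membrane, so we should ask whether it hinders escape. At 5 μg/ml, shared among many red cells and any serum glycoproteins, this is light labelling and is unlikely to restrain a gamete appreciably.

Next comes a one-minute spin and a medium change. Cooling may start activation slightly early, but the cell is already labelled, so prompt handling only shifts our clock a little. At 25°C with xanthurenic acid, it rounds up within minutes and breaks out. By fifteen minutes it has either shed the labelled membrane or still wears it as a ring.

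Could leftover lectin now paint a ring on an escaped gamete? If we leave roughly 10–20 μl behind and resuspend in a few hundred, we have only a few tenths of a microgram per millilitre, with serum competing for it. The gamete also lacks the dense, sialic acid-rich glycophorin coat that makes red cells bright. A much poorer target in much weaker label should not produce a comparable ring.

Finally, our cell is still alive while we count. Late escapers can nudge the figure upward, and exflagellating males become harder to recognize, so we are mainly scoring females. Most egress should be over by then, making the drift small if we count promptly and at a consistent time. Choosing cells in bright field also means that we don't overlook the unlabelled ones.

We should score about 80% as escaped, with counts of 100 typically falling between roughly 72% and 88%. The non-activated cells should remain crescent-shaped and outlined, giving us a reference for a true surrounding membrane, as opposed to a shed fragment lying beside a free gamete.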